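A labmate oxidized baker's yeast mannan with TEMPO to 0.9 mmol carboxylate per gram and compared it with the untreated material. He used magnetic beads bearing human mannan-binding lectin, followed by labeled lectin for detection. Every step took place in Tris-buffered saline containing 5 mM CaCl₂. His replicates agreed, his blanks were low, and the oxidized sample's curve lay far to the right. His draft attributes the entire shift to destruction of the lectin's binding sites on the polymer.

The draft may overstate the damage. Carboxylated mannan can underperform at 5 mM calcium, however greatly calcium outnumbers its carboxylates, and concentrations of 30 mM upward can partly close the gap. He should repeat both titrations at 5, 30 and 100 mM, maintaining each level through capture, washes and detection. For each, he should calculate the oxidized-to-native concentration ratio at matching unsaturated, blank-corrected signal. He should report all the ratios and base his conclusion on the lowest level where they plateau, adding levels if needed. Only that residual loss resists calcium.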